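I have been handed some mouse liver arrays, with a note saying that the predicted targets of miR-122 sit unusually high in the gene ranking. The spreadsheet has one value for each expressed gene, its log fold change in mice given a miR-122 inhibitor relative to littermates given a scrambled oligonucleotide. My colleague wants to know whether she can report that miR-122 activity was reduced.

A hasty reply that raised targets say nothing about a miRNA would throw away good evidence. That caution belongs to rankings of different genes within one profile. There, miRNAs with raised targets are not detectably scarcer than those with unshifted targets, and the rise may reflect the kind of genes involved, which tend to have long, GC-poor 3′UTRs.

But my values are fold changes against control littermates. Each gene is compared with itself, so its usual expression level cancels. A rise can indicate lost repression, and I can go ahead normally.

I will take the conserved TargetScan targets of miR-122 among the expressed genes and compare their log fold changes with those of the other expressed predicted targets. The test will be a one-sided Wilcoxon rank sum test for an increase. Then I will repeat it for unrelated seed families and random sets of equal size, to see whether the shift is selective.

If it is, she can report reduced miR-122 activity. How much miR-122 remains is a separate measurement.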